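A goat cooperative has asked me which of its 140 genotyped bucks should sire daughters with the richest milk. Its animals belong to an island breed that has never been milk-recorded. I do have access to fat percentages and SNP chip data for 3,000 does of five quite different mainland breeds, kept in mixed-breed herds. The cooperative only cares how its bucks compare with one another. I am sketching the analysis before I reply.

At first a fixed breed effect looks harmless, since adding a constant to every buck changes nobody's position. But it also changes the estimated marker effects. Breed contrasts stop informing them, and accuracy inside an unseen breed usually slips. Substituting principal components risks a rarer but larger loss, because nothing shrinks their slopes.

My baseline will be genomic BLUP with a single fixed mean. I need fat records adjusted for herd, parity and lactation stage, with genetic breed differences preserved. The random breeding values get covariance Gσ², where G holds marker relationships among does and bucks together, and their predictions supply the ranking.

The evidence for this choice is uneven, so it needs a rehearsal here. Each mainland breed will take a turn as the island breed, with all its records hidden. I'll compare within-breed correlations for the baseline and both corrections, noting average and largest losses, and abandon the baseline only for dependable gains. Hiding random does could make all three look interchangeable.

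Before replying, I'll strip the top components from G. Sparse remaining ties between bucks and does would mean promising less.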